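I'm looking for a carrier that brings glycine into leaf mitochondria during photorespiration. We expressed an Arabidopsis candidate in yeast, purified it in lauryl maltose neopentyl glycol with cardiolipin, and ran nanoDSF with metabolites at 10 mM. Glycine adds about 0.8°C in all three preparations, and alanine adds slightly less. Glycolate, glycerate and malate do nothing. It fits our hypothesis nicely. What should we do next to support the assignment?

Find out whether glycine does the same to carriers that have other jobs. At 10 mM, glycine and alanine can give mitochondrial carriers a nonspecific gain of half a degree to a degree. Your whole pattern, including the repeatability and the inactive acids, could appear without any glycine recognition.

1. Purify several comparison carriers, such as those for phosphate, ADP/ATP and dicarboxylates, in your detergent, lipid and buffer.
2. Run them beside your candidate with each amino acid at 0, 10 and 50 mM, using independent preparations.
3. Subtract each protein's additive-free melting temperature, then compare shifts across proteins at the same dose. A bigger response at 50 mM settles nothing alone.

If the comparison carriers respond similarly, treat the hits as probably nonspecific and screen more metabolites. If they stay within error, or your candidate responds far more strongly, measure glycine uptake in liposomes. That result takes precedence. Should reconstitution fail, look for metabolite changes in knockout plants.

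The effect has been characterized in few carriers, so rely on these controls to show its size in your system.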